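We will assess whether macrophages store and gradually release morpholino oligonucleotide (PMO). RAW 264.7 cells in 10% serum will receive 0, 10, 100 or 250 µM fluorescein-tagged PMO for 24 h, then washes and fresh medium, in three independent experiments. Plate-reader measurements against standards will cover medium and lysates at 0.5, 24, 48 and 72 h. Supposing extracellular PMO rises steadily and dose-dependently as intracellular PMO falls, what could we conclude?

My first question is whether the dosed wells differ from the untreated ones in survival as well as PMO content. Dying cells would spill their contents and give this same pattern, and 250 µM sounds high. But PMO is uncharged, binds proteins weakly and is generally well tolerated at such concentrations, and this one has no membrane-disrupting peptide attached. To explain release of, say, half the load, roughly half the loaded cells would have to rupture, which would be conspicuous. Toxicity would also tend to produce a disproportionate jump at the top dose, and is a poor explanation for steady release at 10 µM. Crowding could kill some RAW cells late on, but would not readily explain a rise already under way by 24 hours.

Next I ask whether fluorescein reads the same in samples and standards. It dims in acid, and medium and lysis buffer affect it differently, so those errors need not cancel in a mass balance. However, lysis frees it from acidic endosomes, and the gradual acidification of culture medium would tend to hide a rise. Calibration differences could shift the percentage released, but are unlikely to manufacture opposing, dose-dependent trends. Standards in matching buffered matrices and totals per well, which are unaffected by dilution through cell division, take care of the quantities.

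Could it just be leftover loading solution? That would mostly be present by 0.5 hours, which gives me a baseline. Weakly binding PMO should not keep desorbing for three days, and carryover would not explain a continuing fall in the lysates.

I would conclude that these macrophages take up labeled PMO in a dose-dependent way, retain it and gradually release it over about three days, most plausibly from living cells. An LDH reading on the same medium would document that conveniently. The result supports a reservoir role in culture, while the export route and the released PMO's activity in other cells remain separate questions.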